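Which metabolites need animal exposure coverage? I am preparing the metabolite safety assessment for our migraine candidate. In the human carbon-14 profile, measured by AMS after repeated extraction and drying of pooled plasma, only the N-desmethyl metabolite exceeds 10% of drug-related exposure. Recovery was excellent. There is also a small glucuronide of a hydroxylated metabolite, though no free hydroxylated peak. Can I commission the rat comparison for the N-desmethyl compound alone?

Hold off until you know that the peak represents one circulating compound. A hydroxylated metabolite of the N-hydroxymethyl kind can break down to N-desmethyl during AMS preparation while keeping its label. You would get excellent recovery, overstate one exposure and leave the other out of your assessment. The glucuronide makes this worth checking, though it is not proof.

Ask for unpooled frozen plasma from across the profiled period. Have the lab do one cold protein crash, omit the dry-down and run high-resolution LC-MS straight away, next to the old extract. They should target all known metabolites, especially parent +15.995 and −14.016 Da, confirm retention and fragments, and compare signals relative to parent. Reinjecting only the old extract settles nothing.

If the hydroxylated compound appears only in fresh plasma, it circulates, and your N-desmethyl percentage may include it. You then need calibrated, stability-controlled measurements of both before applying the threshold or comparing with rats. Raw LC-MS areas won't do. The precedent is just one drug, so let your own plasma decide.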